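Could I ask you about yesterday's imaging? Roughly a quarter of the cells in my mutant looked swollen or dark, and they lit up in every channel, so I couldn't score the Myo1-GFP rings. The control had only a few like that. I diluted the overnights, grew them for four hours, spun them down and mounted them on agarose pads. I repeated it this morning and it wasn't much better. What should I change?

Those cells are almost certainly dead, since dead yeast fluoresce in every channel. My best bet is that your mutant dies in the saturated overnight, and four hours of regrowth doesn't dilute out the corpses. Start several very dilute cultures from a fresh plate, in filter-sterilised synthetic complete at 25°C, and image whichever is at OD600 0.2 to 0.5 next morning.

If you used YPD, the medium itself could contribute, since some cytokinesis mutants, such as hof1Δ in W303, lyse in it but tolerate synthetic medium. Compare log phase cultures in both, started from a synthetic plate, and score rings in each, as the gentler medium can hide defects.

The mutant may also be fragile and bursting during mounting. Spin at about 500 g for two minutes, make the pads with medium rather than water, and lower the coverslip without pressing. Alternatively, let cells settle in a concanavalin A coated glass-bottomed dish.

To tell carryover from handling damage, mix samples 1:1 with 0.01% methylene blue and count blue cells in the overnight, then before and after spinning, and compare with the dead fraction on the pad. A high count at the start points to carryover, while a jump later points to handling.

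If cells keep dying even in continuous log phase in synthetic medium, lysis is probably part of the phenotype. Try 1 M sorbitol in both medium and pads, treating the control identically because it can change the phenotype. You can still score rings by excluding cells that glow in the red channel. Report that fraction, since the survivors may be the mildest cases.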